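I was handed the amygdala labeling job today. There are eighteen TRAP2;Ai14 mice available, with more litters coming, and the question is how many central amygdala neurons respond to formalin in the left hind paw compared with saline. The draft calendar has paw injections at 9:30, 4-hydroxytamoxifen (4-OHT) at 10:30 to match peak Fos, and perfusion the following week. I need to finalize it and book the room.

What else will have induced Fos by 10:30? I will have restrained each mouse and pricked its paw, and this nucleus responds to both. That CreER lingers, so even an 11:30 dose could inflate my saline counts. Formalin keeps the amygdala active long after licking stops, which lets me wait. I'll book 14:30.

Support for that exact delay is thin, so these mice go to a pilot: both treatments at two and five hours, plus 4-OHT alone. I want saline close to that baseline with formalin still high, whichever delay gives the most cells.

I need five days of habituation, single housing from three days before through one day after, and no anesthesia. The dose is 50 mg/kg intraperitoneally, made fresh at 5 mg/mL in saline with 5% DMSO and 5% Tween-80.

I'll count matched sections by side and subdivision, divide by primary visual cortex density if treatment leaves it stable, and compare across mice. My report must say that cells active only early may be missed.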